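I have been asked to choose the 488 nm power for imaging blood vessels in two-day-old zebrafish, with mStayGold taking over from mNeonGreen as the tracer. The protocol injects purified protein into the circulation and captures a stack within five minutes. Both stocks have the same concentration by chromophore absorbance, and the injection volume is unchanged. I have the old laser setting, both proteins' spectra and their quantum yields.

My first thought is whether the fish has to make the protein. With injected mRNA, folding, maturation and turnover can erase mStayGold's expected brightness advantage, and I would calibrate in embryos. Here I am delivering equal amounts of mature protein and imaging within minutes, so the purified values apply. I will multiply each extinction coefficient at 488 nm by the quantum yield and the fraction of emission collected, then divide the old power by the mStayGold-to-mNeonGreen ratio. After the usual exposure check on the first fish, I can proceed.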